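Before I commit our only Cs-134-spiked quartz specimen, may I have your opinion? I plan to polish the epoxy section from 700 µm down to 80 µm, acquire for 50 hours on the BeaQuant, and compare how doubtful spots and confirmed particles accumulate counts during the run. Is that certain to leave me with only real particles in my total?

It is the right plan, though it cannot guarantee every spot. The polishing does most of the work. Surface air pockets create weak false hotspots in thick epoxy, and at 80 µm they create almost none. Dust and electronic artifacts can remain.

Your comparison separates these sources on average. Pocket signals grow over the first 4–10 hours or so and then stabilize, dust and electronic signals fall away, and Cs-134 particles keep an even rate. Its accuracy for one spot at a time remains unproven. Cesium sorbed on a mineral can also count as evenly as a particle.

Use all 50 hours, in 25 bins of two hours, and plot the proportion of each spot's counts per bin. Include faint particles among your references, and add a few pockets far from particles and an intact blank region. Set a growing spot aside as a likely pocket only if those pockets grow while the particles and blank stay constant. Go ahead at 80 µm, and confirm the borderline candidates with an electron microscope overlay and elemental mapping.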